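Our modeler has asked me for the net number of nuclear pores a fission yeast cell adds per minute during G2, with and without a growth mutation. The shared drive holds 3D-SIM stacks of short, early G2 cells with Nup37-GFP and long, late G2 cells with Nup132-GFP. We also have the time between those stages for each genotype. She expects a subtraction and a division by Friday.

A quick subtraction would report any difference between the two tags as pore assembly. Nucleoporins yield reproducibly different counts even when they are equally bright and belong to the same subcomplex. Markers tend to agree that numbers rise, but her rate depends on absolute values.

First, I need both stages and both genotypes with one label, so I'll choose Nup37-GFP. Each independent experiment will include wild type at both stages. Using Nup132-GFP for confirmation means building its own replicated baseline beside Nup37-GFP. The evidence on offsets is limited to one species and pipeline, and I can't predict ours.

For detection, I'll record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep, and repeat down to 25% of that nucleus's maximum. After visual inspection, the settings stay fixed. I'll fit a convex hull, dropping up to 10% of spots if that puts a larger fraction on it, and divide count by area. Lobed nuclei need flagging because hulls misrepresent them. Each density gets divided by its experiment's same-stage control mean, and those ratios are what I'd compare between markers.

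Merging also affects the subtraction. At 4–7 pores per square micrometer, I should expect to miss roughly 10–30%, with greater losses at higher density. I'll simulate known numbers with our blur and noise, then divide counts by the fraction recovered. Within each experiment, the rate is (corrected late count − corrected early count) / minutes elapsed.

Finally, I'll check background-subtracted nuclear fluorescence per area in the unreconstructed data. Steady fluorescence with fewer spots may mean clustering, which random simulations undercorrect. If I doubt that the tags detect the same pores, I can label both in different colors in one strain and match spots within 250 nm.

She'll get mutant-to-control rate ratios, plus absolute rates labeled as Nup37-GFP estimates, since correction leaves marker differences intact.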